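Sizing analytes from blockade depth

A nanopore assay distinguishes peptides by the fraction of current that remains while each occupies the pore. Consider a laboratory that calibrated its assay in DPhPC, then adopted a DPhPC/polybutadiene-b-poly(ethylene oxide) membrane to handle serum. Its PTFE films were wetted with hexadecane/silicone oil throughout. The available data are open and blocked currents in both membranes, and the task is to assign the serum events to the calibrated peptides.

The usual approach divides blocked current by open current and consults the calibration, but this assumes that all current passes through the pore. A leak L changes the ratio to (blocked + L)/(open + L), making blockades look shallower. Here the error may affect only the serum recordings, because the hybrid is reported to leak with silicone oil while pure DPhPC seals. Peptides could consequently be misassigned.

The most important remedy is to change the oil. Using silicone-free chambers and films, wet the apertures for both membrane types with 4% v/v hexadecane in pentane and allow two minutes for evaporation. Form each membrane, rest it for five to ten minutes, and exclude an oil plug by capacitance. Proceed when the pore-free conductance, [I(V) − I(0)]/V, is under roughly 0.1 nS. Then remeasure the open pore and the standards, since hybrids can favor a smaller oligomer.

The incompatibility is known only qualitatively, for one short copolymer. Establish whether it applies locally by comparing replicate bare membranes of both kinds under both pretreatments.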